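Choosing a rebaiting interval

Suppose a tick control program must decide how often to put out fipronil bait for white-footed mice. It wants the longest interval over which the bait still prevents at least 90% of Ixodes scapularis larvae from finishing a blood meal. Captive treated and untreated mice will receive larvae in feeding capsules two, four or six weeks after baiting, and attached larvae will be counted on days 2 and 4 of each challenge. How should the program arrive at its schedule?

The schedule should rest on collected replete (fully fed) larvae. Treating the fall in attachment between days 2 and 4 as completed feeding misses a larger share of fed larvae on treated mice than on controls. Once protection is incomplete, this inflates efficacy by roughly 10 to 15 percentage points. An interval that appears to give 95% control would then fall short of the target, and bait would be replaced too late.

For each interval, place 40 larvae on each of about ten treated and ten untreated mice. Cage every mouse above a separate water moat. Collect replete larvae from the water twice daily through day 4, and for longer if live larvae are still feeding. Efficacy is 100 × (C − T) / C, where C and T are the mean numbers collected per control and treated mouse. Tabulate the individual totals too, since a single animal can supply all the survivors at an interval.

Set the schedule at the longest tested interval through which efficacy, calculated from these collections, stays at or above 90%.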